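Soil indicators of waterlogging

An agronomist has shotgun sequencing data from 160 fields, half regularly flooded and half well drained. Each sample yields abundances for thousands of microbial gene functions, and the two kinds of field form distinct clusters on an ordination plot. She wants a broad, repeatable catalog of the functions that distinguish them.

The distinct clusters suggest that a few functions will suffice for classification, so repeated pruning could discard many informative ones without denting accuracy. Save and inspect the early rounds.

In each of ten splits, average Gini importance from 20 random forests, keep functions above the bend in the descending scores, and refit. Catalog those retained by every split. Unanimity demands steady rankings, and substituting SHAP can shrink the catalog to nothing at comparable accuracy. Evidence for this preference is uneven, so check both metrics' selection frequencies using identical divisions of the fields.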